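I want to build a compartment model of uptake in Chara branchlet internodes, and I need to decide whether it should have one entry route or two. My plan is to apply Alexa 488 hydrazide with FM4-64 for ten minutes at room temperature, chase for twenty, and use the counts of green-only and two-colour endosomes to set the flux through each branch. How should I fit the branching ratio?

Fix the input counts before fitting anything. With that pulse, the green-only class will exceed 40% of Alexa-positive endosomes, and your model would turn it into a large second pathway. The same class is under 10% with a different labelling schedule, so it cannot be read directly as a flux.

For that schedule, give 2 mM Alexa 488 hydrazide and 10 µM FM4-64 jointly for 45 minutes on ice, wash, and chase about 40 minutes at room temperature.

Because your second branch rests entirely on single-labelled objects, also load cells warm for 10 minutes and for 45 minutes. Hold washing, chase and imaging constant across the three sets, and count green-only and red-only puncta cell by cell. Comparing the warm sets isolates loading time, while comparing the long loads isolates temperature. You need both comparisons, as extra time may merely reveal dim red spots, whereas cold might alter real sorting.

Start with one route as your working model, and do not add a second on the strength of the short pulse.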